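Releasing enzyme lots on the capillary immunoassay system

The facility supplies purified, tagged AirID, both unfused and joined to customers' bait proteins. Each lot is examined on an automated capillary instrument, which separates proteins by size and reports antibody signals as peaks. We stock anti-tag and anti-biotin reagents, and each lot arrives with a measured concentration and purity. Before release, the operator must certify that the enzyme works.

Certify AirID by the biotin it puts on a second protein, and never reject an unfused lot for lacking a biotin peak of its own. BioID and TurboID label themselves, but active free AirID gives no detectable self-labelling, so an enzyme-only run would fail good material.

1. Run the lot with anti-tag detection. This confirms that the protein is present and locates it. Unfused enzyme is roughly 35 kDa plus tags, although apparent sizes can shift in capillaries.
2. Incubate an aliquot with biotin, ATP and an unbiotinylated AviTag protein. Choose one that resolves from the enzyme, so that the peak can be assigned.
3. Run that reaction and a no-enzyme control with anti-biotin detection. An enzyme-dependent substrate peak is the release criterion for unfused lots. Record it as catalysis only, because wild-type BirA would also pass.
4. For a fusion lot, also mix it with a known partner for one hour at 26 °C, add 500 nM biotin with ATP present, and incubate for three hours. Score the partner peak. Fusions can become biotinylated themselves, which does not demonstrate transfer to a partner.
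5. Include free AirID, a non-interacting protein and, where available, a binding mutant or inhibitor, because some labelling can occur without binding. If any component was made in a cell-free extract, add a no-template sample to identify endogenous peaks. Choose a time that gives a clear partner peak with controls near baseline.
6. Troubleshoot by pattern. Substrate labelling without partner labelling points to binding, fusion orientation or lysine accessibility. Failure of both, despite ample enzyme, points to the enzyme, biotin or ATP.

The expectation of no self-labelling rests on limited immunoblot evidence, and a sensitive instrument might detect a trace. Run an enzyme-only capillary once to learn what ours shows, but keep it out of the release decision.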